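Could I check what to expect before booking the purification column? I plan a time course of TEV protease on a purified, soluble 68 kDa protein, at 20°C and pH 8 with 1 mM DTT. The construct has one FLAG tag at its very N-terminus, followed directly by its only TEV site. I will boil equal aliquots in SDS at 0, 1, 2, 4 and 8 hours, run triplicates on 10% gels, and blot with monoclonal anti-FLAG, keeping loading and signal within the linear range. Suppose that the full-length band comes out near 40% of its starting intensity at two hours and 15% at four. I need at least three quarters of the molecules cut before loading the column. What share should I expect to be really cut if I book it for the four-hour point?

The direct reading is 100% − 15% = 85% cut, but we are measuring the disappearance of a signal, so we should ask whether losing FLAG really means cleavage.

Could cut protein still contribute to the band? It will be only slightly smaller and will probably run with the uncut protein on a 10% gel. However, its only FLAG tag has left on a tiny peptide, so the antibody cannot see it. Even if that peptide clung to the protein in solution, boiling in SDS would release it. With one tag and one site, we also have no partly cut intermediates to account for.

Could uncut protein disappear from the band? We are boiling equal aliquots of the reaction with no clearing step described, so ordinary aggregates should dissolve and be counted. A stray protease or adsorption to the tube could remove signal, but with purified, soluble protein under these mild conditions we have little reason to expect much of either. Working in the linear range deals with saturation, and the triplicates will show loading and transfer scatter.

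Do the time points agree with each other? If 40% remains after two hours, simple first-order cleavage predicts 0.40 × 0.40 = 0.16, or 16%, after four. That is very close to our 15%. The agreement doesn't itself identify the protease, but it gives no hint of TEV dying or of a sizeable resistant population, and pH 8 with DTT at 20°C suits the enzyme.

How wrong would we have to be to miss the target? The uncut share would have to exceed 25%, which is 25/15, or about 1.7 times what we measured. That would be a large error for consistent triplicates in the linear range.

If the blot comes out as you suppose, we should expect about 85% to be really cut, give or take several points, and can be quite confident of exceeding three quarters. Let's book the column for four hours.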